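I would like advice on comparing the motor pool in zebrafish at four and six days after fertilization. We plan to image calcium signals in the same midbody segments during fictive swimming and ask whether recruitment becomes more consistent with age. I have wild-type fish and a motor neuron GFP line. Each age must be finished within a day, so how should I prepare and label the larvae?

Take off the skin and nothing else. Both ages lie in the range where an AM ester dye bath over intact midbody muscle labels most neighboring motor neurons. Working down to the nerves would spend your limited hours on avoidable microsurgery.

Prepare a 0.25% stock from 50 µg of dye and 20 µL of 1:4 Pluronic F-127:DMSO. Skin anesthetized larvae bilaterally, give them 60 minutes in a 1:50 dilution, and wash generously with zebrafish Ringer's. For activity, use Calcium Green-1 AM in wild-type fish, paralyze them, withdraw the anesthetic, and acquire at 20 Hz alongside a motor nerve recording.

Because unequal loading could resemble maturation, you can also put Rhod-2 AM on a few GFP fish of each age and count about three hemisegments. Expect dye in 80–90% of green cells, with around 5% of dyed cells not green. This speaks only indirectly for Calcium Green-1, but Rhod-2's color separates from the marker. Use the same skin-only preparation on both days.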